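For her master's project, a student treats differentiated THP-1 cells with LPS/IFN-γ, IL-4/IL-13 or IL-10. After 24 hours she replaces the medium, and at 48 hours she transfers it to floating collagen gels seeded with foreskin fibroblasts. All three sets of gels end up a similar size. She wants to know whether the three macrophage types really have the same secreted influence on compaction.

**Why might the gels look alike?**

Her medium replacement may have discarded the early M1 pulse of TNF-α, IL-1β and IL-18 that distinguished the types.

**What should she test instead?**

She should quantify cytokines from both days. If the pulse disappears, she should copy each first-day profile using recombinant factors without the polarising agents, which can themselves alter compaction.

**How can she trust those copies?**

Restoring the agents, after 24 hours of cell-free incubation, should approximately reproduce the compaction caused by real first-day medium. If so, comparing the copies alone estimates the included factors' effects.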